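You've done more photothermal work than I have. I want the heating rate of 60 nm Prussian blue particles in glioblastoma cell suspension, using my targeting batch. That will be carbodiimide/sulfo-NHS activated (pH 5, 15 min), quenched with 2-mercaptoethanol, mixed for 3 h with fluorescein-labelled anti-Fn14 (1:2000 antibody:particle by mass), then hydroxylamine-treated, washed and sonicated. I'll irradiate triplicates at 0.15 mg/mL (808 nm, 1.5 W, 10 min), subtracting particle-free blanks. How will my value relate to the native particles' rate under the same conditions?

The 1:2000 ratio is what catches my eye, because that's very little antibody. A 60 nm particle weighs roughly 100 to 200 million daltons, so you're offering, at most, around one IgG for every one or two particles. Could that alter the heating? The 808 nm absorption comes from charge transfer between iron centres throughout the lattice, so you'd need to change much of the particle, and an occasional surface protein can't do that. Neither IgG nor fluorescein absorbs appreciably there, and the absorbed energy will still end up as heat.

The coupling chemistry shouldn't leave much of a mark either. Prussian blue is comfortable at pH 5, and any slight reduction by the quenchers tends to reverse in air after washing. Binding to cells might shift where the particles sit, but heat spreads through that small volume and you're measuring the bulk temperature.

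So at the same final 0.15 mg/mL, I'd expect essentially the same blank-subtracted heating rate as the native particles, within your replicate scatter.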